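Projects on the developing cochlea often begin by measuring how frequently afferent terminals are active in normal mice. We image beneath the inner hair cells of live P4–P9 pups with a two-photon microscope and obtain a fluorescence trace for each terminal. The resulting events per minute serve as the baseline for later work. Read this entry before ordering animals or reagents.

1. Use Snap25-GCaMP6s, or NeuroD1-Cre with Cre-dependent GCaMP6f, because sufficient expression outweighs sensor generation in structures this small.
2. Avoid neonatal AAV9-syn-jGCaMP8f for baselines. Expect it to show only around a tenth as many transients, apparently because dim labelling buries small ones.
3. Keep virus for large effects between identically injected groups, since its rates are lower bounds.
4. Validate any new vector against transgenic pups, plotting rate against live brightness, because the evidence is thin and other vectors may do better.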